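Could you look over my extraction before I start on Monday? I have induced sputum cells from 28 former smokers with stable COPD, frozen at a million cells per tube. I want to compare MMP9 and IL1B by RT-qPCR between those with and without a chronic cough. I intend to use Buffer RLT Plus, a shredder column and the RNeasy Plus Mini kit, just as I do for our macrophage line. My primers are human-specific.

Replace the shredder with ceramic beads. Sputum bacteria probably survive the buffer and shredder, so their DNA escapes the gDNA eliminator column. Even with human primers, it inflates your RNA reading and leaves reactions short of template.

Vortex each aliquot in RLT Plus for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. Spin at 12,000 × g for 1 minute, then load the supernatant onto the eliminator column. Skip DNase, since repeated digestion degrades RNA. Evidence is limited, so confirm clearance by universal bacterial PCR without reverse transcription.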